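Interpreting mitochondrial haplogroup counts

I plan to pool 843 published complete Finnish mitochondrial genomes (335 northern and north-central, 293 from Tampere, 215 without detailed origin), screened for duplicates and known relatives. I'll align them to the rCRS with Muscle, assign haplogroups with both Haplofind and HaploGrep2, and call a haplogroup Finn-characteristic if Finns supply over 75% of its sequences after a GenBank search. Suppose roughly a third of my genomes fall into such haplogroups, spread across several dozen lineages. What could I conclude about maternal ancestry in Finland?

Mitochondrial DNA follows the maternal line, so a branch found mostly in Finns has probably arisen or expanded locally, with limited spread elsewhere. A third of 843 is about 280 genomes, which across several dozen lineages means roughly five to ten per lineage on average. With duplicates and known relatives removed, a few oversampled families are an unlikely explanation.

The regional mix deserves a moment, because about 40% of the genomes come from northern and north-central Finland, where founder effects are strong and local lineages could be commoner. Suppose they were twice as common there as in the rest of your sample. An overall third would then break down to about 48% in the north and 24% elsewhere, so even discarding the northern set would leave about a quarter. Some genomes of unknown origin may also be northern, but you have a large southern sample from Tampere, and these lineages would have to be almost absent outside the north to overturn the finding. Plausible reweighting would move the percentage and the ranking of individual lineages while leaving a substantial Finnish component.

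The number of lineages is informative too. One dominant founding line would give one large cluster, whereas dozens of local branches point to many maternal lines drifting upward in frequency in a small, relatively isolated population that later grew. Complete genomes resolve these fine branches, which are hidden within broad European groups such as H and U.

You could conclude that a substantial share of Finnish maternal ancestry, about a third in this sample, belongs to many lineages that are concentrated in Finns and rare in other sampled populations. Finland therefore has a distinctive maternal component within its broadly European background, consistent with founder effects, relative isolation and local expansion.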